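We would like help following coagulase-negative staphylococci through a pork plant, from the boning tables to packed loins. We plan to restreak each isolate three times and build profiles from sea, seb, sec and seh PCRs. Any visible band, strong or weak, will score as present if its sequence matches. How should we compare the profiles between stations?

Your scoring gives weak bands the same standing as strong ones. In these staphylococci, a weak band can sequence perfectly while its template is a thousand to millions of times rarer than in a carrier. Three restreaks will not settle it, since some traces are still measurable after five and others disappear. You could split one strain into several profiles or link unrelated isolates.

Begin with one qPCR plate of fresh extracts from a few positives, covering both band strengths.

1. Load 100 ng of DNA per reaction, with duplicates for the target and the single-copy gene tufA.
2. Include a verified carrier, a noncarrier, an extraction blank and a no-template well. If a negative shows target, clean the workflow and start again.
3. Check that tufA is normal, then subtract its Cq from the target's.
4. Accept differences close to or smaller than the carrier's. Reject those about ten or more cycles larger, and undetectable targets. Retest the remainder from several single colonies.

Then extend the assay to your other positives, and compare stations using profiles built from the accepted genes.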